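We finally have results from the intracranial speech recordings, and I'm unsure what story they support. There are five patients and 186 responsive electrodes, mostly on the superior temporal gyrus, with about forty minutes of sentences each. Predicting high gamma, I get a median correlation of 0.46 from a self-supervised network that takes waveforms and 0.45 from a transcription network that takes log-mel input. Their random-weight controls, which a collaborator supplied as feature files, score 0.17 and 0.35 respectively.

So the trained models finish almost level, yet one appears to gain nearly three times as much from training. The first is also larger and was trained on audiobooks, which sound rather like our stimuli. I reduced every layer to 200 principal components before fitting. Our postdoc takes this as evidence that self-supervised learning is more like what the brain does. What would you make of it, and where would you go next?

I'd read this as two models that predict about equally well, with no evidence yet that self-supervision is more brain-like. The gains of 0.29 and 0.10 differ almost entirely because of the controls. A random network fed log-mel input inherits a representation that already predicts the superior temporal gyrus well, whereas a random waveform network has no such head start.

First, fit a log-mel regression with identical folds and lags. If it lands near 0.35, both trained models add about 0.10 over a common baseline, and that is your story.

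Next, check the 0.17. Ask your collaborator how the weights were randomized, and whether audio normalization, frame timing and evaluation mode matched yours. Shuffling trained weights can destroy stimulus information that a fresh network preserves, inflating the gain. Ideally, regenerate both controls in your own pipeline with default initialization and five seeds. Their early layers should roughly match a regression on their own input, so the waveform control can legitimately stay low. A few high-variance directions can dominate random features, so standardize before PCA, using training data only, and repeat with 500 components and full ridge regression. If that makes the control jump, the reduction inflated your gain.

Choose layers within cross-validation and show paired differences for each patient, since electrodes within a patient aren't independent.

Testing your postdoc's idea requires matching architecture, size and training audio. Comparing wav2vec 2.0 Base before and after LibriSpeech transcription fine-tuning is a cheap start, although both share self-supervised pretraining. The decisive comparison needs the same architecture trained on transcription from scratch.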